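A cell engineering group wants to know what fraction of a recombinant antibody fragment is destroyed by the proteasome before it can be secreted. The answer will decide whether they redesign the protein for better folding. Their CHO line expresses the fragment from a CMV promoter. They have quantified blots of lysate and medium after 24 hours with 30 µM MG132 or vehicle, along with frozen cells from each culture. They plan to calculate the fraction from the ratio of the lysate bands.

Protein is made at rate t × m, where t is the translation constant and m is mRNA abundance. It leaves at rate (d + s) × P, through degradation and secretion. Balancing these gives P = t × m / (d + s).

Suppose MG132 removes a fraction f of total clearance and multiplies mRNA by M. The treated-to-vehicle protein ratio becomes R = M / (1 − f), so f = 1 − M/R.

Using bands alone assumes M = 1, which CMV does not guarantee. Prolonged, high-dose MG132 can deplete the transcript and lower protein severalfold in cells and medium, yielding an impossible negative fraction. Even a modest mRNA loss understates degradation. Evidence for the reversal is limited, so measure M = 2^(−ΔΔCt) in the frozen cells, using DNase, controls without reverse transcriptase and stable reference genes.

The formula also assumes steady state and unchanged translation and secretion constants, all doubtful in stressed cells. If mRNA fell, base the redesign decision on a short chase with and without inhibitor, counting protein in lysate, medium and pellet.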